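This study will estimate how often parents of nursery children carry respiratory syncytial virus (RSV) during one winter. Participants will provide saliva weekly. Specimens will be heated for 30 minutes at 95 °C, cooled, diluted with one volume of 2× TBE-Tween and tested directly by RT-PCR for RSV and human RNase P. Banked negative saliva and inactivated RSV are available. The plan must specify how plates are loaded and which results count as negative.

Load only supernatant, drawn after the buffered specimen has stood upright and undisturbed for five minutes or longer. Each 15 µL of master mix will receive 5 µL, with no remixing between wells. Homogenizing just before transfer would seem to improve sampling, but it can carry inhibitory debris into the reaction and make carriage look rarer than it is.

This precaution comes from limited SARS-CoV-2 work and has not held uniformly across laboratories, so we will verify it for RSV first. A few dozen unpooled negative salivas will be spiked before heating at about a million genome copies per mL. Replicates loaded mixed and settled will be compared on detection rate and on observed minus expected Ct. Our own standard curve and detection limit will fix the cutoff.

Negatives will be recorded as "not detected," since some settled specimens lose viral signal despite normal RNase P. Those from symptomatic participants, or whose separately spiked aliquot fails, will be retested after RNA extraction. We will report the fraction of spikes missed alongside the carriage estimate.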